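Antibody staining is meant to show where a protein sits in a tissue. Yet in mice making a long proline-arginine repeat protein, antibodies against its tag and its repeat can both leave sections blank, although denatured extracts contain it. Both need enough accessible target, and the protein possibly adopts a shape that hides it.

Now take a fluorescent reporter, checked with an antibody against the protein it should track. If the reporter retains a scrap of that protein, the antibody can bind the reporter itself. The signals then coincide even in the wrong cells. In each case, a single fault could be enough to make two observations agree.

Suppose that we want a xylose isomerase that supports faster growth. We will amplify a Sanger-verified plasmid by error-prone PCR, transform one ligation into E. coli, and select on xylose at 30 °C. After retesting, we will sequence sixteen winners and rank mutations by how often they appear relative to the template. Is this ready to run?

Those sixteen winners all come through one preparation, and anything that happens there can be repeated in every one of them. They correspond to our agreeing signals, with inheritance supplying the link that antibody binding supplied before.

Sanger sequencing can overlook a template variant below about 15–20%. Such a variant can dominate a library before selection, probably through a bottleneck in amplification or cloning. Its descendants collect different extra mutations and look unrelated, so we could give first place to a change that does nothing.

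The plan therefore needs starting frequencies, and reading the template again won't supply them. Save some library before selection and plate it selecting only for the plasmid. Sequence four random colonies and twelve winners. Treat mutations in both groups as probable background, and prioritise the rest. Then put each candidate, and the shared change, singly into a clonally purified, verified parent and compare growth.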